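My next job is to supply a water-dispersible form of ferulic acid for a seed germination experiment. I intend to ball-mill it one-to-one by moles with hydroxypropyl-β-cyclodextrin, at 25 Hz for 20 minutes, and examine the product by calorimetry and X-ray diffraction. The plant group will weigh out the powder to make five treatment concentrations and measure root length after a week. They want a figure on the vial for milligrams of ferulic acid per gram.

The figure on the vial would come entirely from what I put into the jar. Neither planned measurement tells me how much ferulic acid is in the powder that comes out.

That gap matters for lipoic acid. Milled with this same cyclodextrin at 30 Hz on a 1 g scale, it can come out around a third short while looking like a good complex. It might be degraded, or it might be left on the hardware, and the explanation is still open. Whether another compound at a gentler setting behaves similarly is not established. I should check for a shortfall here, but I have no basis for borrowing that fraction as a correction.

The essential step is a content assay shortly before the seeds are treated.

1. I will record the mass charged and the mass of powder collected.
2. I will fully dissolve several separate portions and measure them by an HPLC method suited to ferulic acid.
3. I will dissolve a small unmilled mixture whole as a control. Unless it reads near 100%, I must fix the assay first.
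4. I will rinse the jar and balls thoroughly with methanol and assay that too.

If all the portions are near 100% of nominal, I can keep milling and label the vial from the recipe.

If they are low or uneven, I will multiply mean content by collected mass and add the amount in the rinse. A total matching the input means the compound is intact, so I will homogenize the powder and label it by measured content. A large deficit makes degradation likely. In that case I will try spray-drying, which preserves lipoic acid, and assay the product to see whether it does the same for mine.

Diffraction stays in the plan to detect leftover crystals. The vial gets its label once the HPLC result is in.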